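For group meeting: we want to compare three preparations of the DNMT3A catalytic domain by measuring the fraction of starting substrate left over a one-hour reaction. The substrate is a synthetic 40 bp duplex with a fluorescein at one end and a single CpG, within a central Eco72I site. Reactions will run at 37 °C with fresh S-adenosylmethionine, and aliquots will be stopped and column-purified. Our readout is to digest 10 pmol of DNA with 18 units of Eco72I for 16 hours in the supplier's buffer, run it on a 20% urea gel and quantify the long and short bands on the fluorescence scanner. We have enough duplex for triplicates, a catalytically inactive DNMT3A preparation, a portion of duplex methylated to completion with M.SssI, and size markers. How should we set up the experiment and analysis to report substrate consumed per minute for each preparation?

We want cut DNA to mean untouched substrate, but our single CpG contains two target cytosines, one on each strand. DNMT3A methylates one at a time, so the early product will be mostly hemimethylated. The assay therefore depends on what Eco72I does with that intermediate, and the fully methylated M.SssI control cannot tell us.

The long digest helps clear unmethylated DNA, but it also gives Eco72I time to cut or nick sites that a single methyl group merely slows. On a urea gel, a nick in the labelled strand looks like complete cleavage. We would then count product as substrate, see an artificial lag and underestimate the weaker preparations most, even with perfect-looking controls. We cannot be sure Eco72I behaves this way, but it would undermine the rate we want. Simply shortening the digest could leave unmethylated DNA uncut, since 10 pmol is a lot of sites.

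Other components worry us less. DNMT3A could shield the site by binding, or keep working with carried-over S-adenosylmethionine, but stopping and column purification should prevent both. The fluorescein is far from the site, and taking band ratios within each lane cancels recovery differences. Unannealed labelled strand would resist cutting, but the inactive preparation will reveal that background.

Before spending the triplicates, we should make both hemimethylated duplexes from synthetic 5-methylcytosine strands and digest them beside unmethylated and M.SssI-treated DNA, sampling at 1, 4 and 16 hours. We will use a time that clears unmethylated DNA while sparing both hemimethylated forms. If none does, this readout supports only a rate of protection, not substrate consumption. If one does, we will run triplicates at equal enzyme concentration, sampling at 0, 5, 10, 20, 40 and 60 minutes. Substrate remaining is short/(short + long), scaled between the M.SssI and inactive controls, and its initial rate of decline times the starting amount gives pmol consumed per minute.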